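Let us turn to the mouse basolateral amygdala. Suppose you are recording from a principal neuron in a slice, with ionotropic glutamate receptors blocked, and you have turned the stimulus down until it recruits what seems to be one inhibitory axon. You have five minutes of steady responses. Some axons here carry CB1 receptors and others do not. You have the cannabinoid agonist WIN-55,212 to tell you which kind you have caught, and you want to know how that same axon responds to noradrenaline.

A pharmacologist would notice that WIN only has to answer a yes-or-no question here, so you don't need a plateau. That matters because this greasy compound washes out poorly after the customary ten minutes, and reversing it with an antagonist leaves CB1 occupied during your noradrenaline test.

So give 1 µM for just two minutes, with a submerged 300 µm slice at 32 °C and a flow of 10-12 ml/min. Little drug probably accumulates in that time. Average the sweeps in the dip, failures included, and compare them with equally long stretches of baseline. Expect a sensitive axon to lose very roughly 40%, which classifies it but probably understates maximal inhibition.

Now wash for about five minutes with no CB1 antagonist. Add noradrenaline only when the amplitude has settled back into its baseline range. Otherwise, keep washing or abandon the cell.

The evidence for this recovery is slim and comes from young rat hippocampus, so first try the pulse and wash alone in your amygdala slices. If responses stay down, put WIN last.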